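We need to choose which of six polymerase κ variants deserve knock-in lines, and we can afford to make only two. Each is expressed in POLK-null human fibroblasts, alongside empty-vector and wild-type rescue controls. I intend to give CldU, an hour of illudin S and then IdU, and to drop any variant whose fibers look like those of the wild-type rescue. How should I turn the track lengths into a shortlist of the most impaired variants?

Your shortlist depends mostly on when IdU goes in. Illudin S requires activation, and replication goes on deteriorating for hours after the drug is removed. Straight after treatment, even an inactive variant could pass as a rescue and be dropped.

Begin with your two controls, leaving zero, one or three hours between washout and IdU. Plan on three, although support for that interval is limited, and adopt the shortest that clearly resolves them. If none does, do not rank anything yet. Much longer waits risk mixing fork collapse with slowing.

Then run the panel with 25 µM CldU for 30 minutes, a wash, 50 ng/ml illudin S for one hour, a wash, the chosen interval without drug or label, and 250 µM IdU for 30 minutes. Harvest after a cold PBS rinse.

Score tracks whether or not the colors meet, and calculate median IdU length over median CldU length for each culture. Check that every line gives nearly one with vehicle and the same interval. Provided expression is comparable, shortlist the two variants that reproducibly fall closest to empty vector.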